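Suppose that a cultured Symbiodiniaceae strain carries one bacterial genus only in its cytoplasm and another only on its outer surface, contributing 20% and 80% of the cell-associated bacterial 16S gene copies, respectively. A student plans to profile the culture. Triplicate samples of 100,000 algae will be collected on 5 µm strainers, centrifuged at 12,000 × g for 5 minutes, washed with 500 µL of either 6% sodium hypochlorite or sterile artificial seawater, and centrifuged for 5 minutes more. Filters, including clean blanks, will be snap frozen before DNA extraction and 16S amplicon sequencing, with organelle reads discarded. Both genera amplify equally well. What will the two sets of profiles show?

I'll start with what stays on the strainer. It retains algae and their attached bacteria, and seawater removes neither firmly attached cells nor internal ones, so that sample contains both genera.

Could surface DNA survive the bleach? Killing alone would be insufficient, since dead bacteria still amplify, but 6% hypochlorite rapidly lyses exposed bacteria and destroys their DNA. Starting from a fourfold excess, a quarter of the surface copies would have to survive to equal the internal signal. With 99% removal, they would make up only about 4% of reads, and removal of that order seems much likelier.

Could bleach also rupture the algae and destroy their contents? Symbiodiniaceae have a tough cellulosic wall, and exposure is brief because the liquid spins away through the strainer. Losing some cells would lower yield without changing which genus remains. Destruction would have to be extensive enough to bring the signal down to the blanks, which seems unlikely.

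I expect the seawater profiles to show roughly 20% cytoplasmic genus and 80% surface genus, and the bleached profiles to show almost entirely the cytoplasmic genus, with less total bacterial DNA and perhaps traces of surface or reagent sequences. The surface genus is identified by its depletion after bleaching.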